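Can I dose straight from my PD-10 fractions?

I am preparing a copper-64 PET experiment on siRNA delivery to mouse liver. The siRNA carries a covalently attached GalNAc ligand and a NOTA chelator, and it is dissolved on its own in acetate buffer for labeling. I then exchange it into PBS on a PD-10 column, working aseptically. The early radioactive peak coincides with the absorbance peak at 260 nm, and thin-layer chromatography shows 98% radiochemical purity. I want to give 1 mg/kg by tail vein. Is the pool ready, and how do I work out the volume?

Yes, you can dose from the pool.

The preparations that need more care at this point are nanoparticles held together by charge, such as siRNA complexed with a polycation. Desalting those into PBS can create micron-sized aggregates that may lodge in the lungs, so they are passed through a 0.22 µm PVDF filter and dosed from the filtrate. Your siRNA, however, is a covalent conjugate dissolved on its own. There is no polycation and there are no assembled particles to clump, so the ordinary procedure applies.

1. For each batch, equilibrate the column with about 25 mL of sterile, nuclease-free PBS, load the reaction, and collect small fractions.
2. Combine the richest fractions in which radioactivity and absorbance coincide. Leave out the later fractions, which contain small molecules such as unbound copper.
3. Confirm the radiochemical purity of the pool by thin-layer chromatography, as you have done.
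4. Read the absorbance at 260 nm against PBS and convert it to concentration with your conjugate's extinction coefficient. Measure the activity per milliliter and note the time.
5. Calculate the volume as dose per kilogram × body mass ÷ pool concentration. If the pool contains 0.25 mg/mL, a 25 g mouse needs 1 × 0.025 ÷ 0.25 = 0.10 mL.
6. Check that this volume is within your approved limit and will carry enough activity at scan time.
7. Count each syringe before and after injection, correcting for decay, to obtain the activity delivered.

Keep up your aseptic handling and follow your facility's usual sterility rules. You do not need to add a step to correct particle size, and the concentration you measure in the pool is the right one for calculating the dose.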